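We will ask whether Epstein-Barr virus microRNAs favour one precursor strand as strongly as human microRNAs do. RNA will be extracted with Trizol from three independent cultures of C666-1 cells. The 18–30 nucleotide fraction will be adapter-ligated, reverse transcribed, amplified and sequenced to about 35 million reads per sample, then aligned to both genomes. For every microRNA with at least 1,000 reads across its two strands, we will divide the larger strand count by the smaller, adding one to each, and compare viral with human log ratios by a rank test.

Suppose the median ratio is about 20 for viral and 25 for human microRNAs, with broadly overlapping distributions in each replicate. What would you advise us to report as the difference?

My first question is whether abundance could distort these ratios, since viral microRNAs are plentiful in C666-1 cells. At the 1,000-read threshold, a ratio of 20 to 25 leaves about 40 to 50 reads on the minor strand. Adding one changes the ratio by only about 2%, and counting noise is roughly 15% at worst. Low counts compress ratios in the hundreds or thousands, but those remain above the median anyway. Abundance would need a strong biological link to asymmetry to conceal a large difference, and nothing here suggests that.

I also consider adapter ligation, which can favour one strand severalfold according to its sequence and structure. That makes individual ratios unreliable as molecular proportions. To overturn the comparison, though, it would have to push viral pairs consistently in a different direction from human pairs. Both groups contain varied sequences processed in the same libraries, so I expect mostly added scatter. With only about two dozen viral precursors, that scatter limits how finely I can compare the medians.

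The observed gap is just 1.25-fold, or about 0.3 log2 units. Expressed as the dominant strand's share of reads, it is about 95% against 96%.

I would report that EBV microRNAs favour one strand about as strongly as human microRNAs do in these cells, with no appreciable difference detected. Give the medians of 20 and 25, the viral-to-human ratio of 0.8 with its confidence interval, and the rank test result, without claiming exact equality.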